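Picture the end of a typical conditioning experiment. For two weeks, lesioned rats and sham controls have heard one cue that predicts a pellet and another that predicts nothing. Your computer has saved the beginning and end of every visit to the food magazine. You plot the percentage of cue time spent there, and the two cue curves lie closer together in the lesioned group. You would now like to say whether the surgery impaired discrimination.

Report entries, time and latency, and supplement them with a combined score fitted to each rat. You need all three because rats on the same schedule develop different habits. Some sit and wait, some dart in and out, and some simply turn up early. Frequent rewards encourage waiting and sparse rewards encourage entries, but the most revealing measure also shifts with training, cohort and possibly lesions. Turning time into a ratio won't recover learning expressed elsewhere.

Start with single trials. Count entries, calculate percentage time, and subtract first-entry latency from cue duration. Give zeros when there is no magazine activity, and settle on a latency rule for rats already inside.

Next, stack each rat's trials into three columns, keeping cues and sessions together. If learning appears late, consider a later window, identical for everyone. Z-score each whole column. Standardize within a cue or session and you subtract away your effect.

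Now run principal component analysis, one rat at a time, leaving out cue labels. Multiply each trial's z-scores by the first component's loadings and add them. That is PC1. Flip its sign if necessary so that larger means more approach.

Average by rat, cue and session, and test group × cue and group × cue × session in a mixed ANOVA. Repeat for the raw measures, which you also need for comparing overall response levels. If the groups differ in time but not PC1, suspect a change of style. If PC1 differs too, a deficit is more credible.

Finally, look at everyone's loadings and curves. Expect PC1 to carry somewhat over half the variance and resemble that rat's clearest measure, though it can capture drift instead. A nonlearner must fail on every measure. These checks matter because the evidence comes from one laboratory and is especially thin for lesions. False-positive rates remain untested, and separately weighted scores aren't perfectly comparable.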